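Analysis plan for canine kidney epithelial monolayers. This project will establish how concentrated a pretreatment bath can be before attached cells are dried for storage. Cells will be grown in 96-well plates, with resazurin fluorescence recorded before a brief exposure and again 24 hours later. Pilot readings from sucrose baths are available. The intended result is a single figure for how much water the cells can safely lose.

Each fluorescence value arises from cells that have shrunk, contacted a particular solute, stayed attached through washing and remained metabolically active. A lost signal therefore cannot be assigned to water loss alone. In adherent endothelium, sucrose can be harsher than NaCl at equal nominal osmolality. The evidence varies among laboratories and may not extend to kidney cells, so we will measure the size and direction of any difference.

Every plate will carry both solutes at matched osmolalities, confirmed by osmometry, with exposure fixed at 15 minutes. Yield will be the final-to-initial signal ratio relative to identically handled isotonic wells.

We will fit Y = A + (1 − A)/(1 + (ΔM/B)^C) separately for each solute, with ΔM the excess over isotonic and A, B and C free parameters. Separation between the curves will prompt repeat osmometry and microscopy for detachment.

The reported limit will lie below the first appreciable decline in either curve. Isotonic osmolality divided by that limit will estimate the fraction of osmotically active water to retain during pretreatment. Drying tolerance will require its own test.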